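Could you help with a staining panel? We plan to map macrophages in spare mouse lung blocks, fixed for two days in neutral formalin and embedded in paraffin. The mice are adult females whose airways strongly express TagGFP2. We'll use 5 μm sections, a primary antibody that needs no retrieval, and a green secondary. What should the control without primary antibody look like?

It may have green airways. Your panel counts on processing to erase something that starts out plentiful, and a plentiful signal can lose most of its strength and still be seen. Microbiologists meet this when they fix bacterial capsules: formaldehyde might be expected to ruin the sites that antibodies recognise, yet polyclonal serum can still bind well.

Your plentiful material is the reporter. Any that still glows could be mistaken for a sticky secondary in the control, or for macrophages in the sample.

Strongly expressed TagGFP2, like mScarlet, can stay visible by widefield microscopy after this processing. Labs get mixed results across reporters and tissues, so check before choosing colours. Dewax a section, rehydrate it and mount it in aqueous antifade with DAPI, without antibodies. Image it through FITC filters beside reporter-negative lung at the same exposure. Keep the adjacent section to immunostain for TagGFP2 if the result is faint, blank or doubtful. If the airways glow unaided, move your macrophage stain to far red.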